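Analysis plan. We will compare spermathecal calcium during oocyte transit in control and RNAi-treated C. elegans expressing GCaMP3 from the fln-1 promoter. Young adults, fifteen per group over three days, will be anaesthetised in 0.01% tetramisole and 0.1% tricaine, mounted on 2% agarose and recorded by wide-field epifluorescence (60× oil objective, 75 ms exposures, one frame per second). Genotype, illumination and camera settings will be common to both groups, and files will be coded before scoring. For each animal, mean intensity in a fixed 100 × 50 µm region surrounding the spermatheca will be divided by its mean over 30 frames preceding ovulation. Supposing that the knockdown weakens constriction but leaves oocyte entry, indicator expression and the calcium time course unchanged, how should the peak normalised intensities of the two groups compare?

Let's start with what the camera collects. GCaMP3 has no internal reference, so weaker constriction could change brightness by spreading the indicator or shifting it out of focus. But we are averaging a fixed region around the whole organ. Moving indicator within it leaves the total unchanged, and wide-field defocus mostly blurs light without rejecting it. To separate the groups, we would need a substantial share of the light to cross the boundary in just one of them. With 100 × 50 µm around the spermatheca, we expect only small edge losses.

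Next we take the mounting and illumination. Tetramisole activates nicotinic receptors in body-wall muscle and tricaine suppresses excitability, so could they silence the spermatheca? Its contractions depend mainly on IP3-driven calcium release, and ovulation continues at these low doses. The agarose pad is hydrated, and light exposure is brief and shared. Bleaching or background might shrink both ratios, but with equal expression and calcium timing they should do so similarly.

So we expect approximately equal peak normalised intensities. The knockdown may visibly alter constriction or delay exit, but this measurement should still report the unchanged calcium signal, provided we keep the whole spermatheca inside the region.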